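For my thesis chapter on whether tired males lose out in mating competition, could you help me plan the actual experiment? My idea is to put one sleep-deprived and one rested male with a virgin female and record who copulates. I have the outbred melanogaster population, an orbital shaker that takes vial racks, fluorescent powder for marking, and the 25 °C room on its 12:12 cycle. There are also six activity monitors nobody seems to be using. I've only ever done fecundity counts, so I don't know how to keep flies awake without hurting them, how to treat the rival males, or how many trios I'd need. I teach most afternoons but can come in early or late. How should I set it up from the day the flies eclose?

Collect virgins within six hours of eclosion, housing males singly and females in tens. Dust males lightly on day 3, swapping colours between treatments in half the trios.

On day 5, shake males in food vials for the 16 hours before lights-on, since the 12-hour night alone can leave morning courtship intact. Use a repeat timer for random pulses totalling about 15 seconds each minute. Keep rivals nearby, off the vibrating bench. Pilot with the monitors strapped on, choosing the gentlest speed that removes 90% of sleep, causes rebound sleep and leaves climbing normal.

At lights-on, aspirate both males in with the female, watch for an hour, and identify the winner blind to treatment.

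Aim for 200 mated trios over five or more mornings, enough to detect a 60:40 split. Add a batch given a day's recovery to check for lasting injury, and one given the same total shaking within the last eight hours to separate battering from prolonged sleep loss.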